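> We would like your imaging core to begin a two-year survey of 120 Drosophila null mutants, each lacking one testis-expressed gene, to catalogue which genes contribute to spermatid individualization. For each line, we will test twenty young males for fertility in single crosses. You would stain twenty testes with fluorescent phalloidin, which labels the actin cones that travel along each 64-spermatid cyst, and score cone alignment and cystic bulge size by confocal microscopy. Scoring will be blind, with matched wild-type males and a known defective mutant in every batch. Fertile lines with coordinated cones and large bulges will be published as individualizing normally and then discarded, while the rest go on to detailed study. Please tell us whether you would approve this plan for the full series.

Your blinding and batch controls should take care of scorer bias and staining drift, and twenty testes ought to reveal any strong disturbance of the cones. What needs more thought is whether a line that passes has really individualized normally, since you will publish that claim and then discard the stock.

Cone staining is well suited to explaining why a sterile male fails, because scattered cones point to broken machinery. Your survey also uses it in reverse, taking orderly machinery as evidence of a correct product. That requires every cone that travels properly to leave its spermatid stripped of cytoplasm and wrapped in its own membrane. Phalloidin shows no membranes, and among 120 genes chosen for testis expression, some could be needed for membrane remodelling while being dispensable for cone movement. Such a mutant might send a tidy set of cones down the cyst and leave groups of tails sharing one membrane.

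Would bulge size catch it? A large bulge shows that plenty of cytoplasm has been collected, but its size also varies with distance travelled, so a partial failure could easily look normal. It does not tell us how the membranes closed behind it.

The fertility test seems a better safeguard, and it would catch complete failure. However, males make sperm in excess, and one that loses a substantial share of each cyst can still father a normal brood in a single cross. All your criteria could therefore miss the same partial defect, which is just what a catalogue of contributing genes should include. I cannot say how many lines would be affected, but I am fairly confident that the design cannot exclude it.

I would not approve the full series as written. I would approve it with electron microscopy of testis cross-sections from a few males of each passing line, scoring blind how many of the 64 spermatids in mature cysts have their own membrane and little residual cytoplasm, relative to wild type. Please keep each stock until that count is in.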